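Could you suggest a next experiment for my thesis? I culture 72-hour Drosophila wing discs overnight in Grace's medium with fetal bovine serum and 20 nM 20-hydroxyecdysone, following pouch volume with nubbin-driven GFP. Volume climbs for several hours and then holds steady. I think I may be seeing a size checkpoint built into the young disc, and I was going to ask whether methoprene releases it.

Test the medium before proposing a checkpoint. Your recipe mainly suits older discs, and extracellular adenosine, normally cleared in the larva, can inhibit proliferation. From dissection onward, give sibling discs either freshly diluted adenosine deaminase at 8.3 ng/ml or vehicle. Compare late volume gain and mitoses within 12 hours, including unimaged controls. If the enzyme prolongs growth, your plateau depended on the medium. Evidence for this supplement is qualitative, so titrate if needed. Shelve methoprene, which reportedly does not help, and consider oxygen, compression and insulin if the enzyme fails.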